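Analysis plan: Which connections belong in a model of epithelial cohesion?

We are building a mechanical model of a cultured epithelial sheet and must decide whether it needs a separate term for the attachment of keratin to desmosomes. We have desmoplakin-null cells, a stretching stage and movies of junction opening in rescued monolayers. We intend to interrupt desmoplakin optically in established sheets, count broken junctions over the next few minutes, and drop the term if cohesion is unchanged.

Unchanged cohesion will justify dropping the term only if the linkage really opened while it was needed. A PhoCl or PhoCl2c insert could give a false negative, because loaded inserts need not release promptly even under strong 405 nm light. We will proceed as follows.

1. We will split desmoplakin at an insertion-tolerant site, making N-terminal fragment–mCherry–AsLOV2 and Zdk2–YPet–C-terminal fragment. These chains bind in darkness and part under dim blue light.

2. The decision will rest on the V416L variant. Its roughly threefold slower rebinding limits repair between pulses, whereas wild type or fast I427T could make a necessary connection look expendable.

3. Both chains together, and neither separately, must restore keratin anchorage in unlit null cells.

4. Pulls will be brief. Dark survival follows exp(−t/τ), where τ is about 170 seconds at 11 pN and 75 seconds at 16 pN. A 20-second pull should thus spare roughly three quarters or more of bonds at those loads. Prolonged loading near 20 pN may exceed the pair's capacity, so unlit sheets must withstand our stretch.

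5. We will acquire images at 514 and 561 nm, excluding the activating 488 nm line. Chosen junctions will receive recurring 458 nm pulses, starting at about 3 mW/cm² and four scan iterations.

6. A light-insensitive construct bearing C450A, L514K, G528A, L531E and N538E will receive matching exposure. We will pulse more often if release is weak, provided this control stays unaffected.

7. We will track both fluorophores to verify separation. The approach is established only for talin and desmoplakin in culture, and our split needs its own check.

8. At rest and under stretch, we will calculate the broken-junction fraction with V416L minus that in the control, with confidence intervals across independent sheets.

Junctions may break only under pulling. We will omit the term only if verified release has a negligible effect under stretch too, and will limit that conclusion to the split position and loads tested.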